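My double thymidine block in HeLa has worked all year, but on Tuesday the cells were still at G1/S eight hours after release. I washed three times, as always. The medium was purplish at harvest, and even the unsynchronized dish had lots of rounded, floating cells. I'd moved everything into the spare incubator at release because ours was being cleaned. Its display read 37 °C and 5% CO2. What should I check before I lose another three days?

Check the spare incubator's actual CO2 first. Purple medium is alkaline, and the sick unsynchronized dish points to the culture conditions. A drifted sensor can display 5% with little gas in the chamber.

- Measure CO2 with an independent analyzer or Fyrite kit. Failing that, leave a dish of cell-free medium in each incubator overnight and compare color and pH immediately on removal. Expect about 7.2 to 7.6, depending on the medium.
- If CO2 is low, check the cylinder, valves, tubing and door seal, then recalibrate.
- Put a thermometer in a beaker of water on the shelf, and check the water pan. Low humidity concentrates medium and can skew thermal conductivity CO2 sensors.
- If the incubator passes, suspect Tuesday's medium, especially if both dishes got it. Replace it if it's purple in the bottle, and confirm that its bicarbonate suits 5% CO2.

Restart in your usual incubator once it has stabilized after cleaning, using cells that never went into the spare. Equilibrate the wash and release medium there in a vented flask beforehand. Include an extra dish for a DNA profile four hours after release, when the cells should be clearly into S phase, so you know early whether the run is worth finishing.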